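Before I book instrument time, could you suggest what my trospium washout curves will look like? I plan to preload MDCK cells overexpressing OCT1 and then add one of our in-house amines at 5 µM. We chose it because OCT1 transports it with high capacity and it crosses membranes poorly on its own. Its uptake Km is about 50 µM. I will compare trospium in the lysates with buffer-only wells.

High transport capacity combined with poor permeability means your amine could quickly become more concentrated inside than outside. The occupancy calculation, 5/(50 + 5), gives only 9%, but it concerns the outer face. Using it to predict a slight acceleration could get both sign and size wrong.

Sketch a provisional curve above buffer. An incoming substrate can suppress OCT1 efflux enough to give roughly twofold retention within two minutes, even without inhibiting probe uptake. Support for that size is limited to another pair, and an internal site is unconfirmed, so faster washout or no change is also possible.

Estimate the upper internal concentration as 0.09 × Vmax × time divided by cell water volume. Then run a pilot with an hour of trospium loading, two washes, and buffer with or without the amine. Lyse at zero, half a minute, and 2, 5 and 10 minutes. Quantify both compounds and express trospium as treated over buffer. Repeat in empty-vector cells, where an OCT1-dependent difference should largely disappear.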